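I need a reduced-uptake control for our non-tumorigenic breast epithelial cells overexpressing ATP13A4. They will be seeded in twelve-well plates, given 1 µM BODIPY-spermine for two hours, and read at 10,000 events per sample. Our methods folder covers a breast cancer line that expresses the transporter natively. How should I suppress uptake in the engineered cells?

Copying from the folder would assume that a shared protein means shared drug sensitivity. Yet entry takes several steps, and an inhibitor can owe its success to one that matters only in certain cells. The customary choice, benzyl viologen, may act before polyamines ever reach ATP13A4. That explanation is tentative, but the outcome is known: it works in the cancer line and leaves these overexpressers undimmed. By subtraction, I'd credit the transporter with almost nothing.

I'll therefore use MGBG, a competing substrate that reduces uptake in both lines, at 10 µM for 30 minutes before the probe. Excess unlabeled spermine is a poor alternative, as about 1 µM halves these cells' viability within a day. They are sensitized to MGBG too, so I'll check survival. Parental and inactive D486N cells will get the same vehicle and MGBG treatments, and only the wild-type overexpressers should dim appreciably.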